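Bacillus subtilis blocked in fatty acid breakdown (ΔyusL) and treated with cerulenin to stop synthesis can grow when supplied with two fatty acids. In heavy-water minimal medium, its membranes end up with only those two detectable, instead of the usual seven. Clearing the native chains and adapting the cells to the supplied ones reportedly takes five to eight 1:20 passages. Dilution arithmetic suggests stopping after two, with 0.25% of the native chains left, but that risks harvesting cells that are not ready.

The longer count does not show that replacement itself is slow. Residual synthesis could replenish native chains early on. Alternatively, they could fall as dilution predicts, with the extra passages serving to establish reliable growth. Both explanations are unproven, and measuring the endpoint works either way.

A workable recipe uses M9 medium with 2% unlabeled glucose and 5 mM L-tryptophan at 37°C. First adapt untreated cells to heavy water by 1:100 passages through 0%, 50% and 90% D2O. Then passage them in the 90% D2O medium containing 8 mg/L each of anteiso-15:0 and straight-chain 16:0, 10 g/L fatty-acid-free BSA, and 50 µg/mL freshly prepared cerulenin. The dose needed reportedly varies by supplier and batch, so titrate each batch until it stops growth but allows rescue by fatty acids. Rescued cells grow more slowly than untreated ones. Grow each passage to an OD600 of 0.8–1.0 before diluting 1:20.

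By default, budget for five to eight passages after heavy-water adaptation. Keep a parallel cerulenin culture without fatty acids, and if it grows, retitrate fresh inhibitor and restart. Its failure to grow confirms inhibition but cannot exclude synthesis too low to support growth.

To decide when to stop, run GC/MS on the starter and each passage, and record regrowth times. Follow the native chains you did not supply, against a tolerance set by your experiment. If they are below it and regrowth times are steady, harvest. If they remain above it or growth is still changing, keep passaging and measuring, and check a medium-plus-BSA blank for any chains that persist.

Replacement also works with mixtures of unlabeled and perdeuterated forms of these two fatty acids. Equal feeding does not give equal membrane shares, so calculate labeling from the harvested sample's measured composition. Wild-type cells reportedly fail to incorporate supplied chains intact, so block both breakdown and synthesis. In ordinary water or rich medium, or with other species or fatty acids, establish your own passage count. Wherever you work, harvest only when GC/MS shows acceptable composition and growth is steady.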